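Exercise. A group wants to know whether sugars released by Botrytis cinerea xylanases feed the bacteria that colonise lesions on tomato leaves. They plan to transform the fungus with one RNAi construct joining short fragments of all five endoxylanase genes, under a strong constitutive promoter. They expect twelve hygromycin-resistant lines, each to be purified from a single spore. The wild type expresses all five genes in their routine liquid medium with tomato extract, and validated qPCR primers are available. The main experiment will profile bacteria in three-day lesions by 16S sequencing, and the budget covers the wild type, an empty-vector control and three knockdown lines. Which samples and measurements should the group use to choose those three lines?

The group has twelve lines, five target genes and room for three knockdowns in an experiment on lesions. The natural screen is to grow everything in the tomato extract medium, run qPCR, and keep the three lines with the lowest transcripts. All five genes are expressed there, so it looks sufficient.

Imagine, though, that those lines later leave the bacteria unchanged because they make plenty of xylanase in leaves. How could careful screening have allowed that? Silencing is partial, and depends on the balance between silencing RNA and target. Intact cell walls may induce some genes far more strongly than extract does, while even a constitutive promoter varies in output during infection. A gene that is minor in the flask could dominate in the lesion.

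That seems a real risk, since the joined fragments need not silence equally well, and the ranking of lines could change. It would also make a negative result uninterpretable. Inoculating leaves with twelve lines costs little beside the sequencing.

Other worries matter less. Single-spore purification reduces the problem of mixed nuclei, and any remaining dilution of silencing should show in the measurements. Three independent lines make insertion effects an unlikely explanation for a shared result. Plant RNA will dilute the samples, but fungal reference genes correct for that. Measuring free sugars would be a poor screen, because both fungus and bacteria consume them.

I would therefore measure all five transcripts by qPCR in three-day tomato leaf lesions from all twelve lines and both controls, using several independent plants and normalising to fungal references. Choose the three with the most consistent knockdown across the genes, giving most weight to those strongly expressed in control lesions. Confirm that the primers cannot amplify the construct's transcript, and that the finalists have reduced lesion xylanase activity per unit of fungal biomass. I am fairly confident in this choice, although the flask ranking might prove similar.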